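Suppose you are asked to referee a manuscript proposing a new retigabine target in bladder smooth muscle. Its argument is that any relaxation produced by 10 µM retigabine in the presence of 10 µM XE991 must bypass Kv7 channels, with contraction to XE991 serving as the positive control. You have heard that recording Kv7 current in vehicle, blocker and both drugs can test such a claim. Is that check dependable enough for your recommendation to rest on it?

A quick acceptance could credit a new target with work done by Kv7 channels. Tension lies several steps downstream of current, and losing only part of a potassium conductance can excite muscle strongly. In A7r5 vascular cells, XE991 provokes spikes and calcium oscillations, yet retigabine silences both with each drug at 10 µM. Such a reversal does not reveal which channel is responsible.

The check follows from how the current arises. A starting current Iv falls to Ix in blocker, and the opener enhances the remainder to Ir. The manuscript needs Ir to be close to zero. Yet for cloned Kv7.3/Kv7.5 at −20 mV, these doses leave Ix near half of Iv and bring Ir above Iv, while Kv7.4 stays mostly blocked. The leading suspect is the modest XE991 sensitivity of Kv7.5, though Kv7.3 may be heightening the response to retigabine.

Recording the currents tests the authors' assumption directly, so you can rely on it to judge their argument. Its outcome in bladder cannot be read off the clones, particularly as laboratories obtain different answers. Ask for the following steps.

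1. Establish which subunits the myocytes express. Quantitative PCR and immunostaining should serve, provided brightness is not compared across antibodies.

2. In a few myocytes at the relevant voltage, record Kv7 current in vehicle, in XE991 until it declines no further, and with retigabine added. This is the essential request.

3. Report the surviving fraction, Ix/Iv. Dividing the current regained by the current lost gives a reasonable recovery index, (Ir − Ix)/(Iv − Ix), which reaches one when the loss is fully reversed.

4. Compare the currents with tension at matching doses, temperature and exposure times.

Recovered current would not exclude an additional target, but it would remove this evidence for one. Relaxation with the current still nearly abolished would justify looking elsewhere. Recommend major revision, and make the claim conditional on these recordings.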